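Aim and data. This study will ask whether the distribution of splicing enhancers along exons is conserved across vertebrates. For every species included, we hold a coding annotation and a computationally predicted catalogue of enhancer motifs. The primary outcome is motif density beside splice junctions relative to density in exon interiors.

Every catalogue will undergo two checks before use, because a species' own predictions can contradict its boundary preferences and manufacture divergence. We will compare its base composition with coding sequence, expecting more A and less C. We will also rank-correlate each amino acid's codon enrichment in the catalogue with its slope of frequency against boundary distance, expecting a negative relationship. Should a catalogue fail despite similar slopes across species, all genomes will be scanned with a common set that passes the same correlation check. Motifs will not be borrowed where the slopes themselves differ.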